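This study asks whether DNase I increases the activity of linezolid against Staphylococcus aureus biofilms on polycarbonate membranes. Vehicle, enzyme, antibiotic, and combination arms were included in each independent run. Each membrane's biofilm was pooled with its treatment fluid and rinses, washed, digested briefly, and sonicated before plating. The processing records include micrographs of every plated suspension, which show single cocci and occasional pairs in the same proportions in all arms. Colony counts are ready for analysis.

A colony arises from one viable particle, whether that particle holds one cell or many. Enzyme comparisons are therefore biased when treated samples reach the plate in smaller clumps than their comparators, because the extra colonies offset killing. Here, the micrographs show equally dispersed suspensions in every arm. Colonies represent about the same number of cells throughout, and the counts will be compared directly.

The outcome will be log10 total CFU per membrane. We will fit a linear model with treatment arm as a factor and run as a block. The primary contrast will be the combination minus linezolid alone, reported with its 95% confidence interval and as a fold change. DNase alone versus vehicle will be a secondary contrast. No further disaggregation or correction is needed.

A primary interval lying wholly below zero will be reported as fewer surviving bacteria with DNase. An interval that includes zero will be reported as no detectable additional killing, with its lower limit indicating the largest benefit compatible with the data.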